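# Cage light-activated Cre at one end

In stable, doxycycline-inducible cells, Cre flanked on both sides by the photocleavable protein PhoCl and the cytoplasmic anchor ERT2 can photoconvert from green to red yet give no detectable recombination. Caging both ends is the obvious way to prevent leak, but low dark background and a colour change can make an ineffective construct seem sound. Even driving it into the nucleus with 4-hydroxytamoxifen does not rescue recombination.

The cause is unknown. One untested explanation is that too few molecules break at both PhoCl sites, leaving Cre blocked by whatever stays attached. Alternatively, the enzyme may be too weak, because the version known to fail also lacks Cre's first 16 residues. The following design addresses both possibilities.

Build Cre-PhoCl-ERT2-ERT2. Use full-length Cre with a free N-terminus, and join the ERT2 domains with a flexible seven-residue glycine-serine linker, so that one cleavage removes both anchors. The cost is some recombination in the dark, which the second ERT2 reduces without eliminating. In highly expressing HEK293T cells, expect light to give at best about twice the dark level.

Lower the remaining leak by sorting for low expressers before adding the recombination reporter, and by titrating doxycycline, starting with 2 and 10 nM in cell lines. Lower expression also reduces light-induced recombination, so choose a level that still yields enough recombined cells. Induce for about 24 hours, refresh the medium, and give three 30-second pulses of 405 nm light at 0.5 mW/mm², four hours apart. This is a working schedule rather than a proven optimum.

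If you already have a flanked construct, measure reporter switching five to six days after induction in untreated, light-only, doxycycline-only and doubly treated cells, with constitutive Cre as a positive control. Check photoconversion immediately after illumination, because the red fades within minutes. If constitutive Cre fails, troubleshoot the reporter or delivery. If expressed PhoCl does not turn red, correct the illumination. If both work but light adds no recombination above a low dark background, rebuild. This check detects the failure without identifying its cause.

The failure and the tandem design's advantage are established in HEK293T cells. The tandem design also works, with low background, in intestinal organoids and in mouse intestine and skin. Practical experience is that flanked designs can work in other settings, so keep one that already gives enough recombination above its doxycycline-only control. Otherwise, use full-length Cre with one PhoCl and two ERT2 domains.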